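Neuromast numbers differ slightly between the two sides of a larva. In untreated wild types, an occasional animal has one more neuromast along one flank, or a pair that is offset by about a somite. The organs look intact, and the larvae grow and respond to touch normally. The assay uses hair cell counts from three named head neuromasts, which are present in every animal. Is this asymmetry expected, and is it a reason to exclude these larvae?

Yes, that asymmetry is expected, and I would keep these larvae. The lateral line on each flank is laid down by its own migrating primordia, which deposit neuromasts independently of the other side. Spacing is not fixed to particular somites, so an extra organ or an offset of about a somite is ordinary variation. Later neuromasts can also appear slightly earlier on one side.

Your assay uses head neuromasts, whose positions are more consistent, and all three are present in every animal. A small difference on the trunk gives no reason to doubt those hair cell counts, and excluding the larvae would only reduce your sample size.

Keep scoring the same three neuromasts at the same age, either on a side chosen in advance or averaged across both sides. Sum or average the counts to give one value per larva, since organs from the same animal are not independent replicates, and spread each clutch across the treatment groups.

It helps to write down exclusion criteria before scoring, such as gross malformation or oedema before treatment, mounting damage, or a target neuromast that cannot be imaged clearly. Apply them blind to treatment, and note in the protocol that minor trunk asymmetry is acceptable so that everyone scores alike.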